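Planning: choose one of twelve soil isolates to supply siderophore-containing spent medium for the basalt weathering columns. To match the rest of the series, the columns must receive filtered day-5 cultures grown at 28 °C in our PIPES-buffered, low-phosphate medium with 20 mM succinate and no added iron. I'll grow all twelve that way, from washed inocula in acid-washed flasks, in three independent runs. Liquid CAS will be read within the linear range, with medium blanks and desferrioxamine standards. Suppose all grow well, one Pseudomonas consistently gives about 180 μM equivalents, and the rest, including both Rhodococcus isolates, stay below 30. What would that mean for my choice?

A gap of at least sixfold across three independent runs is well beyond assay scatter, so what matters is whether the colour change represents what I want in the columns. CAS reports iron being taken from the dye, which phosphate and some organic acids can also bring about. My phosphate is low, PIPES barely binds metals, and succinate is a weak ligand that is present in the blanks anyway. The Pseudomonas might excrete acids of its own, but the usual heavy gluconate production needs glucose, which I'm not supplying. Consuming succinate will push the pH up, yet the other well-grown cultures face the same drift and read low. Meanwhile, 180 μM is quite believable for an iron-starved pseudomonad on this carbon source.

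The low readings could undersell some isolates. The Rhodococcus strains might keep lipophilic siderophores at the cell surface, produce them later, or prefer another substrate. That would matter if I were ranking their capacity to weather rock in soil. My columns, however, receive only what passes through a filter on day five in this medium at 28 °C. Anything left on the cells or made under other conditions would never reach the basalt, so the screen is right to leave it out.

Could stray iron have repressed the other eleven? With washed inocula, acid-washed flasks and a shared medium, I can't see contamination sparing the same isolate three times, and poor growth is already excluded. Some siderophores do strip iron from CAS slowly, and desferrioxamine equivalents aren't exact molar concentrations. Still, I need one dependable source of chelator, and underestimating a runner-up wouldn't make the strong producer any less suitable.

On those numbers I would choose the Pseudomonas, with high confidence. It reliably puts abundant iron-binding activity into the very liquid the series requires, so I'll grow it exactly as screened and feed its day-5 filtrate to the columns.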